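A wheat leaf picked in February, then frozen and thawed, gives a fluorescence signal that helps predict its variety's winter survival. A freshly hardened December leaf predicts poorly in the same assay, possibly because its photosynthetic membranes need natural frosts first. In general, living material brings its previous weeks into a test.

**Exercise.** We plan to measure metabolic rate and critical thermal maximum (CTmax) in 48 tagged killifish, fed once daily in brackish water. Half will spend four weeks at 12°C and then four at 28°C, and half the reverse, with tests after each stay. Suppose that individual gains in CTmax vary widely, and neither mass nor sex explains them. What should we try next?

**Solution.** Fish tested at one temperature arrive with different pasts, and a uniform assay cannot erase those. The fish correspond to the leaves, and their earlier tank to the preceding weather. The breeder wants that history, however, whereas we want to avoid it.

Which history lingers has to be learned from killifish themselves. After four cold weeks, previously warm-tested fish still have about 1°C higher CTmax and lower metabolism, possibly through slow acclimation or hardening by the trial. Earlier cold leaves no detectable mark on warm readings. Warm-first fish therefore seem less flexible in CTmax, and counterbalancing only halves the average bias.

Fit a temperature-by-order interaction, contrast the orders at each temperature, and compare individuals within order groups. A gap only at 12°C would suggest carryover. Next time, test every fish cold first, then after four warm weeks, keeping constant-temperature controls to reveal time and retesting effects.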